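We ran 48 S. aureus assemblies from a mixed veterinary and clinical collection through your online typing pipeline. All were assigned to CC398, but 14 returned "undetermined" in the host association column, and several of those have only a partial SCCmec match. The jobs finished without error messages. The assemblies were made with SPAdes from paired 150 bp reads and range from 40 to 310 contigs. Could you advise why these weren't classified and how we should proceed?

The likeliest cause is fragmented assemblies with missing or split host markers, which would also explain the partial SCCmec matches. Check whether the 14 have the highest contig counts.

If so, trim the reads, reassemble with SPAdes using --isolate, remove contigs under 500 bp and resubmit. Resequence anything below about 30-fold coverage. A total length well above 3 Mb suggests contamination, so restreak those isolates first.

If the assemblies are good, the markers may conflict, for example scn occurring with tet(M). Map the reads to check these genes and the lineage SNPs, then resolve remaining cases in a core genome tree with known human and livestock references. For any isolates from China, include Chinese animal genomes, because a regional livestock clade there has "human" SNPs but lacks a complete immune evasion cluster.

SCCmec often breaks at repeats, so confirm mecA separately. If calls remain undetermined, send us the job IDs.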